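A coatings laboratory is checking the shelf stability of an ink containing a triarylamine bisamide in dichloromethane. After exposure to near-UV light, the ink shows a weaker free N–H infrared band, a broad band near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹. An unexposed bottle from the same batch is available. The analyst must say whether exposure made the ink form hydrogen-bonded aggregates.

1. Do the new bands demonstrate aggregation through hydrogen bonds?

No. They suggest radical cations and their mixed-valence aggregates. The assignments come from related compounds, so check them against EPR kinetics.

2. What does the fraction of free N–H lost measure?

It gives only an upper bound on added bonding. A few percent of radicals can disturb several times as many molecules, so subtracting their percentage fails.

3. What would justify answering yes?

The ordinary stack bands, near 3290 and 1655 cm⁻¹, must grow beyond those of the unexposed ink, and prompt scattering must agree.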